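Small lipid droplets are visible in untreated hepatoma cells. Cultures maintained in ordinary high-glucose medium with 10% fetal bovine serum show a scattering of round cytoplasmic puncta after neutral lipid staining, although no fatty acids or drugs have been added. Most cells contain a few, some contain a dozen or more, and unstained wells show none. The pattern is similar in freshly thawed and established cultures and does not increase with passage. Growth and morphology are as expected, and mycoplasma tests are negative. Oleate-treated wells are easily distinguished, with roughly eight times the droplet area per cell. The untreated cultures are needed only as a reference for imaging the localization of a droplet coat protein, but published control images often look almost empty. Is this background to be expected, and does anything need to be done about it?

Yes, this background is expected, and nothing needs to be done about it. Hepatoma cells normally store some neutral lipid, taking up fatty acids and lipoproteins from serum and making more from glucose. A few droplets in most cells and a dozen or more in some is ordinary, particularly in Huh7 and HepG2. The stable pattern and eightfold response to oleate indicate a perfectly usable baseline.

Published controls often look empty because exposure and contrast were set for the much brighter oleate-treated cells, leaving small droplets barely visible. Cell line, serum lot and the use of a single optical section also affect how many appear. Displaying the untreated wells with settings chosen for the oleate wells will probably give a similar impression.

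For localization, the basal droplets are useful, since they show whether the coat protein reaches droplets without lipid loading. Some coat proteins, notably PLIN2, are degraded when they have no droplet to occupy, so clearing the droplets by serum starvation could remove the signal of interest as well as alter metabolism.

Keep the present medium, and use a consistent serum lot, confluence and interval between feeding and fixation. Fix in 4% methanol-free formaldehyde for about 15 minutes, avoiding methanol and acetone, which extract lipid and distort droplets. For antibody staining, permeabilize gently with saponin or digitonin, because Triton can strip coat proteins. The smallest droplets may show the protein as a spot rather than a resolved ring, which is simply the optical limit. Use identical settings for direct comparisons, and add a labeled, brighter inset if the untreated droplets are hard to see.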